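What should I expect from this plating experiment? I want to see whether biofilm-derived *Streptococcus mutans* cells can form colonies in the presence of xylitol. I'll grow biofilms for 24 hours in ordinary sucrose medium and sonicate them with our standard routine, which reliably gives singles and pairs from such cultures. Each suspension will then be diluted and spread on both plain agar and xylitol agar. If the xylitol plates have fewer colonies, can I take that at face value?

Yes. Allowing for ordinary counting error, it would mean that fewer of the plated cells can form visible colonies on xylitol agar.

There is a similar experiment in which lower counts can mislead. When established, sucrose-grown biofilms meet xylitol or caffeine before harvest, they can become resistant to sonication within four hours, as is known for an *irvR*-overexpressing strain. Treated samples then contain clumps that each produce one colony, which can look like killing.

Your cells first meet xylitol on the agar, after they have been separated. Both kinds of plate receive the same suspension from an untreated biofilm, so xylitol cannot have affected its dispersal.

Run it as a normal plating efficiency assay.

1. Pour both kinds of plate from one batch of base medium, and dry them equally.
2. Harvest at least three independent biofilms with your standard routine, keeping them separate.
3. Make one tenfold dilution series from each suspension, mixing well at every transfer.
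4. Spread equal volumes from the same tubes onto both agars, in duplicate or triplicate.
5. Incubate the plates together, and count those with roughly 30 to 300 colonies. Look again a day or two later for slow growers.
6. Calculate colony-forming units per ml as colonies divided by the product of the plated volume in ml and the dilution, written as a fraction.
7. Divide the xylitol value by the plain value for each biofilm, and report those ratios with their spread.

Expect a ratio near one if xylitol doesn't prevent colony formation. If it only slows growth, you may see similar numbers of smaller colonies. Keep your sonication as it is, and read a ratio consistently below one as reduced plating efficiency on xylitol.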